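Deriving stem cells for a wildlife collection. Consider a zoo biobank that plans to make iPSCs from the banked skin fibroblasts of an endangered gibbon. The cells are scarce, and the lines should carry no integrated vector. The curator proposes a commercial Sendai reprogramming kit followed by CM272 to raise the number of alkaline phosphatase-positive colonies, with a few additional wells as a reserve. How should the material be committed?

Commit the cells to Sendai without CM272. In human fibroblasts, the drug enhances reprogramming by episomal plasmids and roughly triples colonies with inducible lentivirus, but adding it after Sendai transduction eliminates them. Reserve wells cannot offset such a loss.

Why should an enhancer do this? The likely cause is an antiviral response. CM272 induces type I interferon response genes, which could suppress the RNA replication that Sendai requires. Alternatively, it may kill or arrest cells already stressed by transduction. The decision does not depend on which is right, since both lead to omitting the drug or changing vectors.

The effect is known in human cells, and gibbon cells may differ. Before relying on CM272 with either Sendai or the non-integrating plasmid alternative, divide a small batch between drug and vehicle, using one vector and the intended dose and timing. Count alkaline phosphatase-positive colonies around day 30, and reject the pairing if vehicle gives colonies while the drug gives few or none. With no cells to spare, proceed with the kit alone.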